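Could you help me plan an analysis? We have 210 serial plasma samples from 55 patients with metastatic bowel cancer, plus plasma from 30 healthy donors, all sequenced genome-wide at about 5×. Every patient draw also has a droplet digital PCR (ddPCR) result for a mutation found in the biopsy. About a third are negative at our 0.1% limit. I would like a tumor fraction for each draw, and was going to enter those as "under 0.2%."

Leave those entries open for now. A negative at one locus can coexist with substantial tumor signal across the genome. To recognize that signal you need your pipeline's floor, so give steps 2 and 3 the most care.

1. Run ichorCNA with low-purity starting values and a normal panel built from some of your donors. Low-burden draws may settle near 5% despite these settings, or may fall to zero. Zero does not establish that tumor DNA is absent.

2. Score the remaining donors, together with patient draws known to have low burden from independent evidence, such as deep sequencing of several mutations. Use the spread of these scores to set your floor. Donors alone can put it several percentage points too low.

3. Split the ddPCR-positive draws into allele fraction quartiles and correlate the assays within each. High values can produce a good overall correlation while concealing failure at the bottom. Label estimates on any plateau unquantifiable.

4. Flag negatives well above the floor as possible ddPCR misses. Check their copy number profiles against the biopsy, adjacent draws and clinical history. The chance of sampling no mutant molecules is about exp(−300 × ng assayed × expected allele fraction). If it is tiny, low input is not the explanation.

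5. For numbers below the floor, compute GC-corrected ratios of 100–150 bp to 151–220 bp fragments in 5 Mb bins. Train a random forest to predict ddPCR allele fraction from their first two principal components, chromosome-arm aneuploidy summaries and weights from a normal mixture fitted to fragment lengths. Doubling its output approximates tumor fraction for diploid heterozygous mutations.

6. Validate by withholding entire patients, and assess the low range separately, expecting only moderate agreement there.

The forest and ichorCNA share reads and both lean on copy number, so their agreement is not independent confirmation. Performance is unestablished for early cancer, residual disease and tumors with few copy number changes.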